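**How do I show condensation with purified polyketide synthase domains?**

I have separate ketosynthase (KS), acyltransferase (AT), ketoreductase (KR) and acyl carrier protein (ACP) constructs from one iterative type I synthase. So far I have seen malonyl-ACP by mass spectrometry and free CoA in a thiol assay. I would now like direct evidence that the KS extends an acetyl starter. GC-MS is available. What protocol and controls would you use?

**Best answer**

Test two carriers from the start: yours and *E. coli* holo-ACP. An excised ACP can load well but give no product with an active KS, even after changes to linkers, time, temperature and substrates. The naturally free-standing bacterial carrier can restore product. Evidence for this is limited and many excised ACPs work, so run both.

1. Check phosphopantetheinylation by mass spectrometry and equalize the holo concentrations.
2. Verify loading of each carrier and priming of the KS. Include active AT if required, or prepare acetyl-ACP and malonyl-ACP from apo-ACP, the matching acyl-CoA and Sfp.
3. For each carrier, combine 100 µM ACP, 5 µM KS, 5 µM KR, 50 µM acetyl-CoA, 50 µM malonyl-CoA and 4 mM NADPH in 50 mM phosphate, pH 7.5, with 1 mM DTT and 10% glycerol.
4. Leave 50 µL at room temperature for three hours. The NADPH is too concentrated for ordinary monitoring at 340 nm.
5. Release product with 0.35 M KOH at 65 °C for 20 minutes. Acidify, extract with ethyl acetate, dry and silylate. Identify 3-hydroxybutyrate against a standard. For a nonreducing synthase, seek longer products too.
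6. Confirm that cerulenin or omission of KS suppresses the peak. An active-site cysteine-to-alanine KS mutant controls for contaminating host synthases.

Product with only the bacterial carrier shows a competent KS and implicates your excised ACP. It establishes one condensation, leaving the native rate and final product unknown.

If neither carrier works, you cannot yet call the KS inactive. Check that the KR reduces each acetoacetyl-ACP, consider a construct with the ACP attached, and try the intact enzyme, since the KS fragment may itself be a poor partner.

Your present measurements do not demonstrate productive KS contact. Repeat the loading without AT to detect self-malonylation, and measure CoA release without ACP to detect hydrolysis.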